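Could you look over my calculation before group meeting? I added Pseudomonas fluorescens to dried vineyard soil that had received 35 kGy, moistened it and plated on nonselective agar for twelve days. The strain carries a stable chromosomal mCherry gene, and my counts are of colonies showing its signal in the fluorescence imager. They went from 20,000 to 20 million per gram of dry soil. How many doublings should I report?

Report about ten net doublings, since log2(20,000,000/20,000) is log2(1,000), or 9.97. Counts from irradiated soil become doubtful when every colony is assumed to be the inoculant, because native bacteria can survive the dose and multiply after wetting. You scored colonies by your strain's own fluorescent marker, so any survivors were left out of the tally and the ordinary calculation applies. Work it out for each replicate, then present the mean and spread as your strain's net growth in irradiated vineyard soil.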